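To find which gene constructs make the most bioplastic, plant scientists infiltrate them into leaves and measure the polymer. Fluorescent reporters peak within three to five days, but the polymer probably builds up far more slowly, so a harvest timed by the reporters can make working constructs look dead.

Neuroscientists meet something similar when suppressing the protein DPP6 in cultured cerebellar neurons. The electrical effect is understated before about two weeks, probably because the cells are still maturing. In both fields, a date suited to a quicker process turns "not yet" into "no".

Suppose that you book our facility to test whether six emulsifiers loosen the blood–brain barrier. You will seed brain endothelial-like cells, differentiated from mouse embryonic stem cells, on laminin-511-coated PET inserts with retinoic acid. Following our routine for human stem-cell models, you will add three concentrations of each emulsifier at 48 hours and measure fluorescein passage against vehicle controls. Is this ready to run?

Not yet, because the date belongs to different cells. Whenever a slower system inherits a faster one's timetable, it is judged before it can show what it does. Your human routine corresponds to the reporter's peak, and your barrier to the polymer. Vehicle controls won't rescue it, since they will leak too, and an emulsifier that opens junctions could pass as harmless.

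These mouse cells need about a week to tighten, for unknown reasons. Expect only about 140 Ω·cm² on day 3, and 350–400 by day 7. Please change the medium daily, keeping 10 µM retinoic acid, and book day 7 or 8. Add the emulsifiers once resistance has levelled off, normally within days 5–10, using inserts that reach at least 300 Ω·cm². Replace the laminin-511 as well, with 80 µg/mL collagen IV and 20 µg/mL fibronectin, which gives more than twice the resistance.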